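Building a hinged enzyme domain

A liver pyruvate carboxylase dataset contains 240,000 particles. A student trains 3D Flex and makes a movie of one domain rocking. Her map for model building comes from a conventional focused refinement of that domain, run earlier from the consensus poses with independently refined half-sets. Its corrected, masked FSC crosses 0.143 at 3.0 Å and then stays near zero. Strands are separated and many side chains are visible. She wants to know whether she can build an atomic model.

She can build in the usual way. Extra caution is needed when a map is reconstructed through a learned deformation model. Both halves then share that model and may acquire correlated noise, which can show in the unmasked FSC while a tight mask conceals it. A map affected in this way is reserved for coarse fitting of mobile parts.

Here the deformation model produced only the movie. The focused refinement came first and kept its halves independent, so no learned deformation entered the density she will interpret. The corrected FSC can be read normally, and the movie gives her no reason to filter away detail.

She should estimate local resolution, sharpen the map appropriately and dock a known or predicted structure. She can then rebuild it, placing side chains where the density supports them, and refine against this same map with standard geometry restraints. Validation consists of the ordinary checks of stereochemistry, local fit and model-map FSC. She reports 3.0 Å as the overall resolution of the focused region and notes any weaker loops.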